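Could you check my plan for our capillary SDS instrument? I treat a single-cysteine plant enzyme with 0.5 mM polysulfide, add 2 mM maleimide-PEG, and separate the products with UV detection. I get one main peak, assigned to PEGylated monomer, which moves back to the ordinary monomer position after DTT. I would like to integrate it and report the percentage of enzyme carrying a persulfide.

Add an injection of polysulfide-treated enzyme that has never met maleimide-PEG, prepared in SDS without reductant or boiling. Labeling can split sulfur-bridged subunits, so an entirely covalent dimer could produce your peak, whichever instrument separates it. In the new trace, divide dimer area by dimer plus monomer area, using migration-time-corrected areas. That estimates crosslinking before labeling. Dimer that vanishes with PEG suggests a cleaved bridge, whereas monomer alone supports a persulfide or longer chain. Until then, report a DTT-reversible adduct compatible with either a persulfide or a labile bridge.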